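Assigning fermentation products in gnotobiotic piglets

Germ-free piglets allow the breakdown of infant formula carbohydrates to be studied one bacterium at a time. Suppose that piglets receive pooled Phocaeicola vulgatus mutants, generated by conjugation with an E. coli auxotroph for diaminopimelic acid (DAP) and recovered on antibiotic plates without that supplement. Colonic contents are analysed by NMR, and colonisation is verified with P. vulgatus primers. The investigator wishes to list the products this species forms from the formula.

Such a list presumes that only one species was delivered. The conjugation donor, however, may persist through selection, possibly by using residual DAP, feeding from neighbours or escaping its auxotrophy. It then meets little competition in the piglet. Neither recipient primers nor sterile control animals reveal it. How often this happens is not established, so each experiment needs its own check.

Begin with the dose as administered, after outgrowth. Incubate it in air on agar with and without DAP. If N library cells yield no colonies, the culturable donor fraction is below about 3/N with 95% confidence. If donor grows, apply an independent counterselection that P. vulgatus tolerates, then reassess purity and insertion diversity.

Examine the piglets in either case, because a few undetected cells may multiply. Profile colonic DNA by shotgun sequencing, with extraction blanks, germ-free material and a donor-spiked sample, and verify hits by culture and donor-specific markers.

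Where donor is found, the spectra describe a mixed exposure. Acetate, formate, lactate, succinate and ethanol are particularly doubtful, and key findings should be repeated with a verified donor-free library.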